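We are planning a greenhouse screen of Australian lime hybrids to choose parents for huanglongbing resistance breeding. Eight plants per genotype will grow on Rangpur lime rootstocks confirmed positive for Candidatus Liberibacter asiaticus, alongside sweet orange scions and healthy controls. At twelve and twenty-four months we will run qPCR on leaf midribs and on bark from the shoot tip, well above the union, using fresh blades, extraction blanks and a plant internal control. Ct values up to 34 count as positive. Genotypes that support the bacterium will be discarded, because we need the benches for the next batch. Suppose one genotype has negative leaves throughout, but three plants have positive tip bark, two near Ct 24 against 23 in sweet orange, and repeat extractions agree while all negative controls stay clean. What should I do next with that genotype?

A Ct of 24 is ten cycles inside your cutoff and, with similar plant control values, represents about half the target found in sweet orange. Fresh blades, clean blanks and agreeing extractions make contamination very unlikely, and bark from the tip cannot include rootstock tissue. I would accept that there is plenty of Liberibacter DNA in those shoots.

But did the bacteria multiply there? Each scion sits on an infected, susceptible rootstock that can supply its phloem for two years. Sap moves toward growing tips, while mature leaves mostly export it. A scion that prevents multiplication could therefore collect bacteria in its tip bark while its midribs stay negative, and qPCR would count those cells whether alive or dead. Distance from the union is no protection against transport. Your controls cannot settle this either, since the healthy plants have no source and sweet orange permits both arrival and growth.

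The amount does count against the genotype. Nearly matching sweet orange is a lot to explain by delivery alone, and an infection confined to stems is quite plausible. Yet you have no measure of how much DNA can accumulate under continuous supply, and all eight plants kept negative leaves, five with negative bark too. I could not confidently choose between these explanations. If the DNA is imported, your rule would throw away just the sort of parent the screen was built to find.

Removing the source separates the two. A population that multiplies in the hybrid should persist and spread into new growth, while imported remnants should be diluted as the shoot extends.

So hold this genotype out of both the crosses and the discard pile. Graft budwood from the three positive shoots onto clean rootstocks, with infected sweet orange buds as a transmission control, and release the original bench space once the grafts take. Test new bark, leaves and rootstocks over the next year. Discard it if high levels persist in new growth without a reinfected rootstock to explain them.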